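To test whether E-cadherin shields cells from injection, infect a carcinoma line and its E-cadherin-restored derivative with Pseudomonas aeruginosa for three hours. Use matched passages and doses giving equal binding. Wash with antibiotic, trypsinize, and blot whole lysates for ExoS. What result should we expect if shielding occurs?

Comments: This readout credits all digest-resistant signal to one source, so other survivors will inflate it. Likewise, blots for DNA:RNA hybrids also detect double-stranded RNA left by routine digestion, which can imitate the predicted result.

Here the other survivor is ExoS from internalized bacteria. Shielding should weaken the derivative's band, but reduced uptake might do so with injection unchanged. Lines that bind equally can differ severalfold in uptake, and correlative evidence suggests that bands follow. Add these steps.

1. Infect slides under the blot's conditions.
2. Label external bacteria, fix, permeabilize, and label all bacteria in another colour.
3. Count internal and external bacteria separately in about 150 cells per line.
4. Read a weaker band as shielding only if uptake is similar or negligible.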